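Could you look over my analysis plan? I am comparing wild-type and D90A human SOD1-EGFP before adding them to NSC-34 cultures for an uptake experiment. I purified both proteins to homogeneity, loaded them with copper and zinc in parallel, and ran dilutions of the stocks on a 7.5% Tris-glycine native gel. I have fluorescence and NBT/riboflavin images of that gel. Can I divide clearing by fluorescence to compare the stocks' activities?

Yes, go ahead with the EGFP fusions. That ratio becomes misleading in mouse cell lysates, where endogenous SOD1 runs close to SOD1-EGFP and adds clearing without fluorescence. Your lanes contain purified protein, so there is no host enzyme to overlap and no reason to change tags.

Align the images and use dilutions where both signals respond linearly. Subtract background, divide clearing by the matching fluorescence for the same oligomeric species in each stock, and express D90A relative to wild type. Report this as activity per fusion protein under your metal-loading conditions.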